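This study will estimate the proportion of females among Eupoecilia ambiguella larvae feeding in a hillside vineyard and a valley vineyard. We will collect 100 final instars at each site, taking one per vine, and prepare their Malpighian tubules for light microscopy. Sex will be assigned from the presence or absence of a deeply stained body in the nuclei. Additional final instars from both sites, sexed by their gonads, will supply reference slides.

The body consists of W chromosome copies, so its absence indicates a male wherever females of the sampled species and stage reliably display it. That condition fails in some moths. In Lobesia botrana, another vineyard tortricid, the body can be minute or missing in highly polyploid late larval nuclei. Our species is E. ambiguella, which retains a large, single body at high ploidy. We will therefore use conventional presence or absence scoring on the final instars.

1. Tubules will be fixed briefly in Carnoy fixative and stained with 1.5% lactic acetic orcein. Every batch will contain material from both vineyards and reference animals of both sexes.

2. Slides will be coded so that the reader knows neither the site nor the sex of any reference animal.

3. Reference calls will be checked before a batch is accepted. Females should show the body and males should lack it. This routine control also confirms the pattern locally, since its description is qualitative and rests on limited material.

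4. The reader will examine many intact nuclei per larva. An animal with a consistent body will be classed as female, and one with adequately stained nuclei and no body will be classed as male.

5. Torn or unstained preparations will be listed as unreadable. If there are U of these and F females among N larvae, we will report that the sample's female fraction lies between F/N and (F+U)/N.

6. With all slides readable, each site's estimate will be F/N, accompanied by a 95% binomial confidence interval.

7. We will compare the sites using Fisher's exact test and give the difference in proportions with its confidence interval.

No adjustment for overlooked females is planned. The main sample requires neither an earlier collection date nor individual confirmation by gonads, because large nuclei do not obscure the marker in this species.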